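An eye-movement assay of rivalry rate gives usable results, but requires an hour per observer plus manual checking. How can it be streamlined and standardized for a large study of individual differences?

Aim for a 15 to 20 minute visit with automatic scoring, and use your existing recordings to justify it. Rescore the first 4, 6, 8 and 12 minutes of each, and take the shortest length that agrees well with the remaining data.

- Start with a brief vision screen, calibration and one discarded practice minute, then run about eight one-minute trials with short rests.
- Fix contrast, luminance, size, speed and instructions, since all can affect rate. Balance drift direction between the eyes, using the same trial order for everyone.
- Include two minutes of physical reversals, some of them brief, to measure each observer's missed and false switches. Otherwise, weak nystagmus can pass for an unusual rivalry rate.
- Use one script to remove blinks and saccades, smooth slow-phase velocity, and count reversals per usable minute. Tune it on half your hand-checked observers, test it on the rest, then freeze it.
- In a subset, plot scored rates against keypress rates and slow and fast replay rates. Even with a high correlation, false switches can inflate low rates while misses deflate high ones, shrinking individual differences. If the replay slope is below 1, report corrected rates, (rate − intercept)/slope, alongside raw ones.
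- Review only flagged recordings, such as those with over 20% data loss or under 85% replay accuracy, plus a random 5%.

Retest 30 to 50 people a week later, aiming for an intraclass correlation around 0.8. If day-to-day variation is the limit, two short visits will beat one long one. Have the quality checks run before each observer leaves, so that a bad trial costs only a minute to repeat.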